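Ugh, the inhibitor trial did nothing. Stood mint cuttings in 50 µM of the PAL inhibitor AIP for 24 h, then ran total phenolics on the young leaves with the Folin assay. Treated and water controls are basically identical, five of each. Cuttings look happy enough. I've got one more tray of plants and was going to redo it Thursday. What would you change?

I'd change the readout first. Existing phenolics will swamp a day's lost synthesis, and Folin also detects other reductants, so the AIP may well have worked.

1. Mark the youngest leaves, treat for five to seven days, and harvest only new growth, with a day zero sample for comparison.
2. Measure rosmarinic acid by HPLC at 330 nm, or use Folin on the new growth if necessary.
3. Check free phenylalanine at 24 hours, since a rise is the quickest evidence of inhibition. Try any leftover extracts before Thursday.
4. Run 0, 50 and 200 µM with five cuttings each. Recut under water, keep them well lit, refresh solutions every two days and weigh tubes to confirm uptake.

If phenylalanine doesn't rise, vacuum infiltrate leaf discs to bypass poor delivery.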